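Anyone who prepares sequencing libraries with a transposase would assume that alkaline lysis is off limits, since it unzips the double-stranded DNA that the enzyme requires. Nevertheless, certain alkaline extracts of tuberculosis cultures, once purified, sequence about as well as conventional ones. The reason is unknown. A sound argument that processing must destroy a signal can thus fail when somebody tries it.

Users of our microscopy service should bear this in mind with requests like the following.

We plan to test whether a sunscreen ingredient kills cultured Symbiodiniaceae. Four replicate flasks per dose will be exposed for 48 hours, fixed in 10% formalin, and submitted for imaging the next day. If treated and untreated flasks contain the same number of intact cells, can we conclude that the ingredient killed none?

This request relies on an indirect readout because the samples will have been processed, yet processing frequently leaves the direct one available. The formalin matches the alkali, and a viability stain matches the sequencing that nobody thought worth attempting. Recently killed cells may remain intact, so equal counts could clear a harmful ingredient while the evidence against it sat in the submitted tubes.

We would therefore ask for dye scoring. Symbiodiniaceae that were living when fixed in 10% formalin are reported to exclude trypan blue, and those that had already died take it up. This is unexplained and lightly validated, so submit healthy cells, heat-killed cells and a known mixture, all fixed alongside your samples. We will stain at 0.16% for five minutes. Provided that the controls read correctly, compare the golden-brown fraction across doses, treating each flask as one replicate.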